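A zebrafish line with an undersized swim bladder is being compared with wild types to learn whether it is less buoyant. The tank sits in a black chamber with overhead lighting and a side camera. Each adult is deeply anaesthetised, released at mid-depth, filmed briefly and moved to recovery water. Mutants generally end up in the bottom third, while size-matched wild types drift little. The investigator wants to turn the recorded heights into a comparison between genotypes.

Height in a tank reflects both physical forces and where a fish chooses to swim. A chamber can distort a genotype comparison through the second of these, since an awake mutant that dives when exposed may stop doing so under shelter. Such behaviour needs testing both in the open and enclosed. These fish are anaesthetised, so choice plays no part, and the chamber recordings are sufficient.

For a passive fish of mass m and volume V, in water of density ρ, weight minus buoyancy is

F = (m − ρV)g.

A fish denser than water has positive F and accelerates downward until drag balances that force. For similar size, shape and orientation, faster sinking therefore indicates greater excess density. The view of the room enters none of these terms.

Fit depth against time over the same interval after release for every fish, before it touches the floor. Treat individuals as replicates, and report the difference in mean sinking speed with its confidence interval. Provided water conditions and handling were alike, faster sinking supports reduced buoyancy in the mutants.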